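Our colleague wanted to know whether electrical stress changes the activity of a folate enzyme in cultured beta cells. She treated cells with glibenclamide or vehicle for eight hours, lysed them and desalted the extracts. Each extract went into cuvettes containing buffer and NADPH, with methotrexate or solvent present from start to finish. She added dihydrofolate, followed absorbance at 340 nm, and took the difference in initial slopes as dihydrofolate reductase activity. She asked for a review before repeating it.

Her design is sound, and the methotrexate can stay in throughout the assay.

Continuous exposure is a concern when living cells receive the drug while they adapt to stress. Over those hours it may inhibit NAD kinase and prevent expansion of the NADP+ pool, hiding a folate contribution from a sensor recording. That proposed mechanism is the reason for restricting methotrexate to the last hour in such experiments.

Here the cells finished adapting before they met the inhibitor. Desalting removed the ATP and NAD+ that the kinase would need, and she supplied the NADPH herself. There is no growing pool for the drug to suppress, so she should proceed as usual.

1. Prepare stressed and control extracts in parallel from independent cultures, keep them cold, and measure protein after desalting.
2. Split each extract between methotrexate and solvent cuvettes, matching protein, NADPH, pH and temperature. Confirm that more inhibitor produces no further inhibition.
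3. Record the background slope, then start the reaction with fresh dihydrofolate. Include a blank without extract.
4. Fit the early linear part of each trace. Check that doubling the extract roughly doubles the rate and that the signal clearly exceeds background.
5. Subtract the rate of absorbance loss with methotrexate from the rate with solvent. Divide by the path length and by the combined extinction coefficient for this reaction, about 12.3 per mM per cm. Multiply by the assay volume in millilitres and divide by milligrams of protein to obtain µmol per minute per mg.
6. Compare stressed and control values, treating each independent culture as a replicate.

She can read the difference as a change in extractable dihydrofolate reductase activity. This enzyme consumes NADPH, and its activity in a cuvette does not measure how much NADPH folate cycling supplies in an intact cell, so her report should keep to the question she asked.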